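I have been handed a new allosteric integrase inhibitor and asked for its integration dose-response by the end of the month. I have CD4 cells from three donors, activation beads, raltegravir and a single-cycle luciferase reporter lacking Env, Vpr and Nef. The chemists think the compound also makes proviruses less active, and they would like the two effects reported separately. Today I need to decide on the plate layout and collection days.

The obvious plan is to passage for a week, let unintegrated DNA fade, and count what remains. But my cells will be dividing all week, and those expressing even this stripped-down reporter appear to get outgrown. My vehicle wells would lose proviruses per cell while silenced wells kept theirs. I could make a good inhibitor look useless, or get a backwards curve.

So I will harvest on day 3 and exclude unintegrated DNA with nested Alu-LTR qPCR, normalized to a single-copy gene. Treated copies over vehicle copies gives my curve. Dividing protein-normalized luciferase from that harvest, also relative to vehicle, by this ratio gives expression per provirus.

I will keep each culture going and repeat the qPCR on day 7. If the day 7/day 3 ratio climbs with dose, I will label late counts as persisting proviruses. Raltegravir at matched IC50 multiples will show reduced integration alone, though high doses may leave quiet proviruses too.

The outgrowth explanation is indirect and rests on few donors, so I will also freeze days 2 and 4 to check my early window.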